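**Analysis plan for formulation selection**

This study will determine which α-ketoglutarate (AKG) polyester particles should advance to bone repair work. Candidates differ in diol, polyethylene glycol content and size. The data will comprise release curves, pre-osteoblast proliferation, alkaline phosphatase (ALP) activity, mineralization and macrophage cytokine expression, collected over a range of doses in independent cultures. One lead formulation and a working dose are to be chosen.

Candidates will be grouped by diol and judged first on the cells' response. Slow release will earn no preference, and results will not be pooled across diols. Each AKG is liberated alongside one diol, which can change the direction of the effect. We expect 1,8-octanediol particles to enhance differentiation, and 1,10-decanediol particles to depress it and augment inflammation. Support for that expectation is limited, so tests will be two-sided.

A candidate will qualify only if both ALP and mineralization exceed untreated, diol-only and size-matched PLGA controls. It will be rejected if it materially raises macrophage cytokines, whether or not lipopolysaccharide is present.

Maximum diol exposure in mM will be reported as dose in µg/mL divided by 256 for octanediol or 284 for decanediol. A value below the free diol's toxic threshold will not count as proof of tolerability, since uptake may concentrate exposure within cells.

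Qualifying candidates will be compared at their own best doses. Smaller and more hydrophilic particles are expected to lead, and the release curves will show whether they actually free AKG faster.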